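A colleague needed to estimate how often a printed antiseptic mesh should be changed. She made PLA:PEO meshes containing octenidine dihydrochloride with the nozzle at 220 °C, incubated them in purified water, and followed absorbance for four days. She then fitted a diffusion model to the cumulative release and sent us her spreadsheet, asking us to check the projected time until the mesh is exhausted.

Most reviewers would begin by trying other kinetic models. No fit can rescue these data, however, if the water was close to saturation. Octenidine exposed to about 220 °C can lose much of its water solubility and keep its activity. Her mesh could look like a long-lasting reservoir even though a better medium would nearly empty it within days.

She should repeat the measurement before projecting anything. The key is to heat loose drug through her full process and determine its solubility at 37 °C in 20 g Tween 20 plus 980 g water. Each mesh then goes into enough of this solution to dissolve its load at least three times over, starting from 20 mL. She should use matched standards and blanks, correct for withdrawn samples, and extract the spent meshes.

Parallel water vessels will show whether this effect, which rests on little evidence, applies to her material. The change interval also needs release in simulated wound fluid and activity testing, since a wound will probably deplete the mesh more slowly than surfactant does.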